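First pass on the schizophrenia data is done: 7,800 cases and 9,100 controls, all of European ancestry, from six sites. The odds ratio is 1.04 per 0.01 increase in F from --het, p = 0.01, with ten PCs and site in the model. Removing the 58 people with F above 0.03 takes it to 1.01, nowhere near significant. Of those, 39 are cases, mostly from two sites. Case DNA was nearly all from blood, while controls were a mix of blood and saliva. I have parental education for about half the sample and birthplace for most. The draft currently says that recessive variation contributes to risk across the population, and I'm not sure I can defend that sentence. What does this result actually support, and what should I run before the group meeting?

I'd drop that sentence. You can support "Homozygosity was associated with case status, but the association depended on 58 individuals with F above 0.03." That could reflect recessive effects of recent consanguinity, or recruitment of cases from communities your controls missed. Report the trimmed confidence interval, since trimming also costs power.

Before the meeting, call runs of homozygosity over 1.5 Mb on unimputed genotypes and refit using F_ROH, with and without the 58. Runs capture rare recessive variants, whereas chance homozygosity at common SNPs can shrink the --het slope, especially in your outbred remainder. That advantage may not hold everywhere, so fit both together to see which carries the effect.

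Split runs at about 8 Mb to separate recent from distant relatedness. High F without long runs suggests ancestry or genotyping problems. Then fit each site separately, drop those two sites, and compare the 58's birthplaces with those of controls.

Repeat with blood samples only, adjusting for call rate, since DNA quality shifts heterozygosity. Finally, fit with and without parental education in the same subset, where attenuation would suggest social confounding.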